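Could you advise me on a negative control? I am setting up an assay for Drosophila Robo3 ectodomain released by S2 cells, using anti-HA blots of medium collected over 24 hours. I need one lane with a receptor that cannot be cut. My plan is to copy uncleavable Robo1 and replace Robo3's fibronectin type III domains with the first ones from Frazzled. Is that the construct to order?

In cultured cells, that chimera gives the same cleavage pattern as normal Robo3. It also loses detectable binding to the phosphatase RPTP69d, which raises surface levels of wild type but not of the chimera.

Try mapping Robo3's cut against truncation standards and making small substitutions there. Compare each mutant with wild type, with and without RPTP69d, by blotting lysate and medium, co-immunoprecipitating and biotinylating surface proteins. Leave the swap off your order, and accept as your control only a mutant that releases less ectodomain while retaining binding and the surface increase.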